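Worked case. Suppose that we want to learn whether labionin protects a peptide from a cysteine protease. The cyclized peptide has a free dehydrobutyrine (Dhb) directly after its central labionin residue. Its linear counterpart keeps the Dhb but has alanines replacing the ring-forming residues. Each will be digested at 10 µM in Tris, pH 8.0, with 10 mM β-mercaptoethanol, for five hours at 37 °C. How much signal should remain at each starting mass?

The comparison treats a group shared by two molecules as though it must behave identically in both. Yet one copy is in a flexible chain and the other is held in a ring. Such constraint can change chemical reactivity, so side reactions need not cancel between sample and control.

The shared group is Dhb, and the thiol supplied to keep the protease active can add to it. Addition and cleavage both remove the starting mass. If addition favours the ring, a protease-resistant peptide will appear to have been digested.

One might expect labionin's quaternary carbon to obstruct addition. In fact, labionin formation can strongly activate this neighbouring Dhb, probably by pushing it toward the tetrahedral geometry of the adduct. The evidence covers a single scaffold, but the starting expectation is that less than 30% of the cyclized peptide will keep its original mass, even without cleavage. The linear peptide should lose nothing detectable to the thiol, so its losses should reflect digestion.

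Run both peptides without protease in the complete buffer, sampling at one and five hours. Search every run for the +78.01 Da adduct and for cleavage fragments. Assuming similar ionization, add full-length adduct to unreacted peptide when calculating how much has escaped digestion.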